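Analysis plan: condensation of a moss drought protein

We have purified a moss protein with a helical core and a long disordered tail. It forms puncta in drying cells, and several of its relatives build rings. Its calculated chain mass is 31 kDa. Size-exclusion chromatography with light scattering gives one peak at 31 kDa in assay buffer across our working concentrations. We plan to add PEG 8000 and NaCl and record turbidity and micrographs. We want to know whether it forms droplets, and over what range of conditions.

Classify every sample by microscopy, because droplets and aggregates both raise turbidity. We will mix the protein as purified directly with buffered PEG and salt, starting at 10% (w/v) PEG 8000 and 100 mM NaCl. At room temperature, we will read turbidity at 350 nm after five minutes and take differential interference contrast images after fifteen. Protein without PEG and PEG without protein will serve as controls.

Direct mixing can give a false negative when a protein purifies as stable rings or filaments. Assembly can tie up its flexible regions, so crowding merely clumps the intact particles, and such proteins need dissociating with urea first. Our protein's measured mass equals that of one chain. Its subunits are already free, whatever its relatives do, and urea would only weaken condensation.

We will therefore run the ordinary grid of protein and salt concentrations and score each condition as clear, aggregated or containing droplets. Fusion and photobleaching recovery will test fluidity. Droplets would show a capacity to condense, leaving the nature of the cellular puncta open.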